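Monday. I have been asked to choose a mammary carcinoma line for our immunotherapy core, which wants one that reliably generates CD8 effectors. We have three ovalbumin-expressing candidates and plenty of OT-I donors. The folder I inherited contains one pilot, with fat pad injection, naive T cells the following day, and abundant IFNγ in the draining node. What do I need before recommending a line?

Above all, I need transfers into tumors that have been in place for a week or more. The pilot may mostly reflect dying injected cells stirring up dendritic cells. With melanoma in lung, small settled nodules still trigger naive T cells in clean nodes, but few of those cells go on to make IFNγ, even if the tumor never progresses. I could end up recommending a line for its injection debris.

So each candidate gets transfers on day 1, as my positive control, after establishment but before nodal spread, and after spread. Early versus late alone would change tumor age and invasion together. I'll include unchallenged recipients and keep the time from transfer to harvest identical. I also want a stable line that stays out of nodes, since an aggressive one could arrive there mid-assay.

I can't pick dates until I know when spread happens. That means qPCR for a tumor-specific transcript against a housekeeping gene, on both transfer and harvest days. Unchallenged nodes will set my cutoff, and spikes of 1 to 1,000 tumor cells will give my sensitivity. I'll aim for roughly ten per million and confirm by culturing nodes for outgrowth.

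Each condition needs two sets of mice. One is for CD69 at 24 hours, before it fades. The other is for intracellular IFNγ five days after transfer, following five hours with peptide.

If both stay at baseline, I'll suspect the antigen goes unseen. If CD69 rises without IFNγ, I'll suspect stalled differentiation, confirm division by dye dilution, and check IL-4, IL-5, IL-9, IL-10 and IL-17 for another fate. Seeing that in nodes still clean at harvest would show that invasion is unnecessary.

I shouldn't presume the answer. The melanoma evidence is narrow, other labs' findings vary, and suppressive tumor factors remain possible. My established-tumor groups will show whether it applies in the fat pad.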